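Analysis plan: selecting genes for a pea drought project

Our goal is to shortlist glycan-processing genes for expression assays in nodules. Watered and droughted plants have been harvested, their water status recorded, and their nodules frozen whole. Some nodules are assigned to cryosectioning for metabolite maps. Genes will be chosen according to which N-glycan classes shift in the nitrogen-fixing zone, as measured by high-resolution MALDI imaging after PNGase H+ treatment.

A quick shortlist drawn from spare cryosections could wrongly dismiss every gene. Unfixed nodule sections can yield no N-glycans, making a preparation failure look like an absence of drought effects. Glycan imaging will therefore use separate, formalin-fixed, paraffin-embedded nodules. Metabolite samples will stay frozen, because processing extracts small molecules.

**Embedding.** Fixation in 10% formalin will last 24 hours, followed by a 30-minute rinse in cold running water. Nodules will receive one hour each in 70% and 80% ethanol. Paired baths of 60 and 90 minutes will follow for each of 95% ethanol, absolute ethanol, xylene and 60°C paraffin, before embedding.

**Slides.** Both groups will be sectioned at 7 µm onto a shared indium tin oxide slide. We will heat it at 60°C for one hour, dewax twice in xylene for three minutes, and rehydrate through graded ethanol to water. After steaming for 30 minutes in citraconic buffer near pH 3, it will be desiccated with no water exchange, which would pull the pH away from the enzyme's optimum near 2.6.

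**Imaging.** PNGase H+ at about 100 U/mL will be sprayed in 15 passes at 25 µL/min and incubated for two hours in a humid 37°C chamber. We will spray CHCA (7 mg/mL in 50% acetonitrile with 0.1% trifluoroacetic acid) and acquire 50 µm pixels in positive mode.

**Validation.** Findings from other laboratories are mixed and direct evidence is scant, so one pea section will be run first. Annotation will accept sodium adducts within 3 ppm and reject sialylated, off-tissue and plain hexose matches. We will require xylosylated and core-fucosylated glycans and signal-free cracks. Counts near zero will send us back to fixation, retrieval and acidity.

**Selection.** Only then will we rank glycan classes by their change between treatments, treating each plant as one replicate, and nominate the corresponding processing genes.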